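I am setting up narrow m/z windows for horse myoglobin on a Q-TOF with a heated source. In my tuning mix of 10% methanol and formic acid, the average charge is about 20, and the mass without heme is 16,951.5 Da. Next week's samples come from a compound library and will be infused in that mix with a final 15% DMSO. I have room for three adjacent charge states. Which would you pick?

Most people would keep 19+ to 21+, or go higher because DMSO evaporates slowly and is known as a supercharger, but either choice may miss the strongest peaks. At 15%, DMSO can take two or three charges off a protein that acid has already unfolded. Compaction is the proposed reason, though it is unproven.

Multiply your average by 0.85–0.9 to get 17–18. With m/z = M/z + 1.007, the candidates are 16+ at 1060.5, 17+ at 998.2, 18+ at 942.8 and 19+ at 893.2.

Not every lab sees this drop, so let a measurement decide. Infuse myoglobin in the exact sample solvent, including the 15% DMSO, at your final source settings, and record the full envelope. Calculate the average charge as Σ(zI)/ΣI, with I the intensity at charge z, to see how far it moved. Pick the three neighbours with the highest total intensity. They should contain the tallest peak, and sliding them one charge either way should not improve the total. Finally, flush the line and repeat the DMSO-free run to look for carryover.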